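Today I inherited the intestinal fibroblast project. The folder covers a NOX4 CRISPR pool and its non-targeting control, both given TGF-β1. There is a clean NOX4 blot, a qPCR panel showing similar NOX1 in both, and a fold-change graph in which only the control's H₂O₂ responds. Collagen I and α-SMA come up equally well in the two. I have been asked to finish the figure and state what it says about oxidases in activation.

That graph sets both vehicle groups to one, so I cannot tell whether the knockout makes little peroxide or makes plenty all the time. Basal output can rise after NOX4 loss, supported by NOX1 whose expression never moves while p22phox increases. The qPCR panel doesn't exclude that.

My priority is to recover absolute values. If the standards are missing, I'll repeat Amplex Red on both pools after 24 hours with vehicle or 2 ng/mL TGF-β1. Rate equals H₂O₂ / (mg protein × hours), and all four rates go side by side. A low, flat knockout would mean depletion worked. A high, flat one sends me looking for another source.

I'll then profile the NOX and DUOX isoforms with CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, and blot whatever changes. Any detectable isoform remains a candidate.

Next I'll give the knockout about 2.5 µM diphenyleneiodonium, reading peroxide at 24 hours and markers at 48. Losing both would suggest another oxidase, but the drug hits other flavoproteins, so I need viability data and genetic confirmation.

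For that, I'll put siRNA against the candidate, probably NOX1, into the knockout. Peroxide and marker induction must both fall. I'm starting transiently because a stable double knockout may not be recoverable.

Finally, I'll do single and combined knockdowns in unedited cells and a second line. If only the combination blocks activation, this is more than adaptation to editing.

The raised baseline rests on thin evidence from stellate cells, other groups' results are mixed, and NOX4 loss alone impairs activation in several fibroblast types. I have to check ours. Even if p22phox is up, I'd need to lower it to control levels to test its role.

If everything agrees, the legend will say the isoforms are redundant. Until then, it says NOX4 loss was insufficient to block activation.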